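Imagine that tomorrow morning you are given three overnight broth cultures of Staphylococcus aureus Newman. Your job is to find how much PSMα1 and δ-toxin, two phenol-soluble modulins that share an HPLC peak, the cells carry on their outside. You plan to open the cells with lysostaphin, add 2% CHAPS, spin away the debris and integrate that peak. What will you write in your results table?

If you write "total peptide", you will have undercounted. Simply washing those same cells, unbroken, gives you a bigger peak. Yes, lysis lets more proteins out, but less of this material ends up in the cleared extract. And something smaller than the wash cannot be the wash plus the cell's contents, so forget about finding the inside by subtraction.

Where does it go? Perhaps it clings to released proteins or lipids. Perhaps proteases destroy it. Neither idea is proven, and you don't need the answer to choose your extraction.

Here is what you do. Spin down 5 ml at 2,300g for 20 minutes. Add 300 µl of 6 M guanidine hydrochloride, or use 2% CHAPS, and vortex for 10 minutes. Spin again at 20,400g for 5 minutes, then prepare the liquid for reversed-phase HPLC against standards. Don't substitute water or strong salt, because they won't work.

You may not have stripped off every molecule. So wash the intact cells, and head your column "extractable surface PSMα1 plus δ-toxin".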